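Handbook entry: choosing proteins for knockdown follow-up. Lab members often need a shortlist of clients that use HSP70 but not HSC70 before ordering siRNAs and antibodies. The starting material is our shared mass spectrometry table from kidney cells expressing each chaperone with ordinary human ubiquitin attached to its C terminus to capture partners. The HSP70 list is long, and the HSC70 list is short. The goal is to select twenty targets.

The usual approach is to subtract one list from the other, but that treats a failed bait as evidence of specificity. Wild-type ubiquitin can wipe out HSC70's signal while leaving HSP70's intact, so shared clients look exclusive.

1. Rebuild both baits with K48R ubiquitin before ordering anything. This matters most, because lysine 48 probably starts chains that destroy the trapped complexes. Changing both keeps the comparison fair.
2. Make matched ΔGG controls, which lack the last two glycines, and a ubiquitin-only control. These reveal background.
3. Blot for a ladder present with active bait and absent with ΔGG, which confirms conjugation.
4. Purify about twelve active and twelve ΔGG samples per bait under denaturing conditions, since low replication also creates false absences.
5. Call hits at a 5% false discovery rate, drop ubiquitin-only hits, and look for HOP, HIP and HSP90 as signs of success.
6. Choose targets whose preference recurs in independent experiments, because single lists vary.

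The evidence comes from one cell line, so check your rebuilt HSC70 list against the old one.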